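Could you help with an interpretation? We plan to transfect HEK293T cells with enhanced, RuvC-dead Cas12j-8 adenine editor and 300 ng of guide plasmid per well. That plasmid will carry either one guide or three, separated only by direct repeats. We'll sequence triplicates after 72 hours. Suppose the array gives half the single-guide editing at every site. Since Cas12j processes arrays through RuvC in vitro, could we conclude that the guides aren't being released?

You would be explaining a cellular shortfall by a defect known from purified components. Such explanations are persuasive because the defect is real, yet it may not be what limits the outcome in the far more complicated setting of a cell. Meanwhile, other differences between the samples go unexamined.

Your array wells differ in having linked guides, but also in having three guides share one editor supply. Blaming release could send you off inserting tRNAs while the real limit stays put. In fact, dead engineered Cas12j-8 can edit three sites from a plain array in HEK293T cells about as well as with single guides, and editing reportedly continues without a 3′ HDV ribozyme. That rests on few spacer sets and has no known mechanism, so even good editing wouldn't prove that the protein processes RNA.

Keep the bare design and add wells receiving 100 ng of each single-guide plasmid, with the editor unchanged. If this mixture and the array trail the singles equally, suspect guide dose or competition, and retain the array. If only the array trails, try reordering the spacers or adding a terminal repeat or 3′ ribozyme. Those are unproven remedies, so retest each against the mixture before moving to internal processing elements.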